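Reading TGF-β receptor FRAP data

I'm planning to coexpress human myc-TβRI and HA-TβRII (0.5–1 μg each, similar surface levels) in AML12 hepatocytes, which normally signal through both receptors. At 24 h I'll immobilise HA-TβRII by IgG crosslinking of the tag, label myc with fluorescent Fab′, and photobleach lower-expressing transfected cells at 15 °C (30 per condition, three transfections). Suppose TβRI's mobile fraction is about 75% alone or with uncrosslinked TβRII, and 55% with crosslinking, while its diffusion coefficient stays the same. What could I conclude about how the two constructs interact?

The interpretation depends on how long a complex lasts compared with fluorescence recovery. For a spot radius of roughly 1 μm and a diffusion coefficient of roughly 0.02–0.05 μm²/s, the characteristic recovery time is about 5–12 seconds. Binding and release much faster than this would lower the apparent diffusion coefficient, whereas binding that outlasts the recording would lower the mobile fraction. The supposed data fit the second case, with (75 − 55)/75, or about 27%, of the previously mobile TβRI retained.

Untagged endogenous receptors could compete for partners. However, they probably number roughly thousands per cell, against tens of thousands or more for constructs bright enough for FRAP, even in the dimmer transfectants. They would need to approach the tagged receptors in abundance to change the estimate substantially. Even then, competition would shrink the drop and could not create it. With similar surface levels of the two constructs, a shortage of HA-TβRII is also unlikely to be what limits retention to 27%.

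Internalisation or trapping among patches could also remove TβRI from the mobile pool. Endocytosis takes minutes or longer at 37 °C and is strongly suppressed at 15 °C, so it is unlikely to remove a quarter of that pool. As for trapping, roughly 100,000 antibody-bound receptors at 200 nm² each would cover 20 μm², only about 1–2% of the cell surface. The unchanged diffusion coefficient also argues against general obstruction.

The reasonable conclusion is that about a quarter of mobile myc-TβRI, or 20% of the labelled surface total, associates with HA-TβRII without added ligand, in complexes stable over the tens of seconds of the measurement at 15 °C. Incomplete immobilisation or endogenous competition could make this a modest underestimate. The figure applies to these expression levels and does not establish stoichiometry or direct contact.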